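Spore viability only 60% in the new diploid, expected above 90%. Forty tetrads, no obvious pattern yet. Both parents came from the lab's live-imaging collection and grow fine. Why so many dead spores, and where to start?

My first suspect is the imaging markers. Tagged tubulin, histones or kinetochore proteins can support normal growth yet impair meiosis, especially when homozygous.

Cross each parent to an untagged strain of the same background and dissect 40 tetrads each, alongside an untagged control.

- If both crosses recover, suspect homozygous or interacting tags. Keep them heterozygous or change markers.
- If one stays low, that parent may carry a dominant tag effect, aneuploidy, a rearrangement or a different background. Backcross it or rebuild it.
- If the control is also low, use fresher spores and gentler digestion.

Meanwhile, tally your existing tetrads. Excess two-viable and zero-viable classes suggest meiosis I nondisjunction. Check the parents' DNA content too, since an accidental diploid parent gives a triploid with poor viability and uneven colonies.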